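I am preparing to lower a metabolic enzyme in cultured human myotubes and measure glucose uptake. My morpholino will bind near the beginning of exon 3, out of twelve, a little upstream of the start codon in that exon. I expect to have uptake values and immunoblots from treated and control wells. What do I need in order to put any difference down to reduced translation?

An immunoblot band reflects transcription, splicing and translation together, so interference with any of them can weaken it. In human muscle cells, a morpholino within an internal exon can cause that exon to be skipped.

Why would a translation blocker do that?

Its target also exists in the pre-mRNA, where binding can alter splicing. It might obstruct recognition of the exon, but that is only a possible explanation for your gene. In DMD, targets nearer an exon's 5′ end tend to give stronger skipping. Your transcript needs its own test.

Verify the target's genomic position. At the dose used for uptake assays, run RT-PCR between exons 2 and 4, and across intron 2 for retention. Use DNase-treated RNA, control-treated wells and reactions lacking reverse transcriptase. Sequence enriched products, and measure normal message against a reference, because decay can hide abnormal RNA. Check close paralogues' splicing and repeat the uptake assay with a non-overlapping morpholino.

Loss of normal message alone settles nothing. If abnormal products are enriched, report altered splicing, with translation possibly blocked too.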